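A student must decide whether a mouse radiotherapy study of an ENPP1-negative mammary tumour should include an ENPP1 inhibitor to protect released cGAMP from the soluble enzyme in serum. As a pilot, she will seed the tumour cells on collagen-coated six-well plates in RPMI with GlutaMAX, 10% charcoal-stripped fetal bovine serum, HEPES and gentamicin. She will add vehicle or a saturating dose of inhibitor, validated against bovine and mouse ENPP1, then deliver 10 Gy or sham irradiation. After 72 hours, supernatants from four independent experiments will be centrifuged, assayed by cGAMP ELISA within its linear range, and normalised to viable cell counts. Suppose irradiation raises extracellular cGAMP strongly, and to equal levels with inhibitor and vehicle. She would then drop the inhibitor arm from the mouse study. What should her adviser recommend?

Picture a cGAMP molecule that has just left an irradiated cell. It drifts into a couple of millilitres of medium and stays there for hours or days. The tumour cells have no ENPP1, so its main threat is whatever active enzyme came with the serum. Equal levels with and without inhibitor tell us that it met very little ENPP1 activity in that well. We need to know whether it would be equally safe in a mouse.

Some explanations are easy to dismiss. The inhibitor is saturating and validated against the bovine enzyme, so failed inhibition is unlikely. The ELISA is within its linear range, so a ceiling is not hiding a difference. Dividing by viable cells can inflate the apparent radiation effect, but should affect both irradiated groups similarly.

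The serum is harder to dismiss. Our molecule encounters fetal bovine serum that has been processed and diluted tenfold. Charcoal mainly removes small hydrophobic compounds, so we cannot assume it removes ENPP1, but stripping and any accompanying heat treatment could lower activity, and nobody has measured what remains. The long incubation partly offsets dilution, although much of the cGAMP probably emerges late, after damaged cells divide and form micronuclei. Showing that the inhibitor blocks bovine ENPP1 does not show that this medium contained enough to block.

Now we release the same molecule inside an irradiated tumour. It meets mouse plasma proteins leaking from damaged vessels, along with stromal and immune cells that can carry their own ENPP1. It could be destroyed there before reaching a responding cell, even though it survived in the dish.

The adviser should recommend keeping the inhibitor arm, because I am fairly confident that this pilot carries a substantial risk of a false negative. The one addition is to follow the decay of spiked cGAMP in her exact medium and in fresh mouse serum, each with and without inhibitor, to establish whether the pilot reproduced the relevant degradation.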